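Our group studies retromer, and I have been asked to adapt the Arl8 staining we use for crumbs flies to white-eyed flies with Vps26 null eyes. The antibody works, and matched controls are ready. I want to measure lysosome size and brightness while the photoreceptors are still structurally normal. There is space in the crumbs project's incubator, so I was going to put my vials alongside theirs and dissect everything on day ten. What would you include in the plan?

Borrowing another mutant's conditions is the usual shortcut, but it could leave you measuring dying cells. White-eyed flies with a mild crumbs allele remain intact through ten 12-hour days at 2,100–2,500 lux with dark nights. Strong Vps26 mutants can show damage within about four days at 1,800 lux, despite equally long nights.

Simply going dim has its own risk. The crumbs phenotype requires light, and even normal Arl8 rows in controls are dependable only after bright days. Yet room light reveals other endolysosomal defects in some mutants, so your best setting has to be found directly.

Run a pilot at 25°C on carotenoid-containing food. You could try 12-hour days at 500, 1,200 and 2,100 lux, sampling on days one through four, about six hours after lights-on. Include controls at every setting and keep some siblings in darkness. Stain with phalloidin, and shorten or dim any exposure that damages rhabdomeres. Among the remaining conditions, favour one with control Arl8 rows, then compare spot size and intensity relative to those controls. Without rows, treat a negative result as inconclusive.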